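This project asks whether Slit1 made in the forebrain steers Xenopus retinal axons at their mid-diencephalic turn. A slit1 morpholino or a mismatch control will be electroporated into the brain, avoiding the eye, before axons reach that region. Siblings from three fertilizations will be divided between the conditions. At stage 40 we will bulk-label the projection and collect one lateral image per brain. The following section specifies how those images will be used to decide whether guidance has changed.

In a bulk-labeled tract, angle, length and target arrival are set by whichever axons get through. All three can stay normal when many other axons have stopped at the turn. Our primary endpoint will therefore be a width ratio that registers the resulting thinning.

Calibration. Pilot controls will define the turn's anatomical position, the tract's borders and the distal limit of measurement. We will verify that most control axons have arrived by labeling, because immature projections taper anyway.

Measurement. An observer unaware of condition will draw W1 perpendicular to the tract at the turn and W2 across its broadest part beyond the turn. Each brain contributes one value, W2/W1.

Inclusion. All adequately filled brains will be measured, and an innervated tectum will never exempt one. W2 is zero where axons reach the turn and go no farther. Projections ending before the turn form a separately reported category. Sparse fills will be excluded before unblinding.

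Comparison. We will seek about 25 brains per condition and compare ratios with fertilization as a blocking factor. Control values should be close to 1. Direction, stray fibers and defasciculation will be scored independently, as an intact bundle heading the wrong way could have a normal ratio.

Verification. Both raw widths will be plotted, because spreading can inflate either one. A stall will be claimed only if endings concentrate at the turn. Endings distributed along the pathway will prompt a later fixation to test for slow extension. We will confirm that the morpholino tracer is absent from the eye before attributing an effect to brain tissue, and will assess Slit1 knockdown and local sema3a expression.

Interpretation. The ratio does not give the proportion of axons that stopped. Evidence for it is limited to this choice point, without a direct comparison against angle, so we will present the two measures side by side.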